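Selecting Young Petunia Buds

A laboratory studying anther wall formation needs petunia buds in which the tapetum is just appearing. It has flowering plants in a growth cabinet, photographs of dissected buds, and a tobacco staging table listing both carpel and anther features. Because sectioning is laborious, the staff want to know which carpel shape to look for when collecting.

A carpel shape is useful only if it does not persist on both sides of tapetum initiation. In tobacco under short days, carpels can stay unfused for roughly two days after the inner tapetum appears, although the table assigns these features to successive stages. That timing rests on limited evidence, so petunia needs its own calibration.

Section a graded series of buds. In each, record carpel fusion, inner tapetum and outer tapetum as separate observations. Count touching tips as unfused while their epidermises remain distinct. Measure pistil length, using sections below 3 mm.

Next, plot each feature against pistil length. Retain buds whose organs suggest different stages, because they expose unreliable markers. If a carpel shape occurs both with and without a tapetum, reject it as a collection criterion. Instead, collect within the range of pistil lengths where the inner tapetum first appears, and section some of that harvest to confirm the choice. Repeat the calibration whenever the cultivar or growing conditions change.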